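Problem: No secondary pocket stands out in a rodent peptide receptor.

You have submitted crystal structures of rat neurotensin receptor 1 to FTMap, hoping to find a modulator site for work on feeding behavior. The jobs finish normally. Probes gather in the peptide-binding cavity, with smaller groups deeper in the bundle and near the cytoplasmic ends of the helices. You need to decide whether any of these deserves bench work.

Likely cause: Modest counts are normal for GPCR allosteric sites, probably in part because other pockets draw probes away. Potent ligands can bind where the main hot spot has as few as seven clusters, so do not apply the soluble-protein requirement of 16.

Remedy: Submit only the seven-helix domain, with side chains completed, to both FTMap and FTSite. Retain any pocket that either program places in its top three, in any structure. FTMap numbers these 0 to 2. For a near miss, add up hot spots that share its cavity and have centers within about 5 Å, then rank again. Support for that addition is anecdotal. Identify peptide and lipid sites by superimposing the deposited ligands, and use counts only to order the remaining pockets.

Verification: Remove the modulator from a related receptor complex and look for a retained hot spot within 5 Å of its position. Allow more ranks if it is missed.

Limits: Retained pockets still need binding experiments. Modulator-free structures may conceal sites, and an empty lipid-facing surface excludes nothing.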